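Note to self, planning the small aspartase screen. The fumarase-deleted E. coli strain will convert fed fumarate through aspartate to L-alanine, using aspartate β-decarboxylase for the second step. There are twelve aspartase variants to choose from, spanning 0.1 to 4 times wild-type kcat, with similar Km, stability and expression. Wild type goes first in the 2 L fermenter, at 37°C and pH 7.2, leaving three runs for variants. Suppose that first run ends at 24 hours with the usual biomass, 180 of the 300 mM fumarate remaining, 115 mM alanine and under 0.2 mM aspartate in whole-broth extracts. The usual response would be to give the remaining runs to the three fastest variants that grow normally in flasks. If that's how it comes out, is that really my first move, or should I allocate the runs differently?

We can start with where the carbon went. Of 120 mM fumarate consumed, 115 mM became alanine, so side reactions take very little. With 180 mM left, we haven't run out of substrate either.

Now suppose we made aspartase enormously faster. We would supply aspartate more quickly, but eventually the decarboxylase would saturate, aspartate would accumulate and further speed would buy nothing. If we made it very slow, fumarate would linger and aspartate would be removed as soon as it formed. Our result looks like the slow case. Because the extracts include the cells, there is no large overlooked store of intermediate, and a struggling or inactivated decarboxylase should have left much more than 0.2 mM. The usual biomass also argues against the pathway draining aspartate enough to harm growth.

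Could aspartate be low because the reversible reaction has reached equilibrium? With that much fumarate, equilibrium strongly favors aspartate unless ammonium is practically exhausted. Each alanine does require one ammonium, but supplying it is a routine part of this conversion, and normal growth gives us no hint of a shortage. Slow fumarate uptake could also produce this pattern, and we cannot exclude it from an endpoint. However, nothing specifically points to it, and a faster enzyme is itself a direct test.

Would we learn more by spreading the runs across slow and fast variants? Slow ones would most likely just make less alanine. Since Km, stability and expression are similar, kcat should rank activity in the cell fairly well, and the flask test screens out variants that impair growth. We might meet another limit before reaching four times wild type, but we would then expect a plateau in yield, which is no reason to choose a slower enzyme now.

So yes, we should give the remaining runs to the three fastest variants that grow normally. I'm fairly confident that this is the right allocation, though less sure how large the gain will be.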